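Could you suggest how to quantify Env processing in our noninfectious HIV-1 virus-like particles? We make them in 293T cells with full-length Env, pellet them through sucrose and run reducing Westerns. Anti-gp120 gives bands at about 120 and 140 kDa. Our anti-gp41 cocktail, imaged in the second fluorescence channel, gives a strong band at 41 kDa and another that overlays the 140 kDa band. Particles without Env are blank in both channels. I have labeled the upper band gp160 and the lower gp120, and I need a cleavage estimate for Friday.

Your labels are sound, and you can go straight to densitometry. Trouble arises when a cocktail lights up only free gp41 and that silence is taken to mean that both large bands are gp120. Cocktails can miss precursor, so that pattern calls for an antibody to the membrane-proximal external region, backed by glycan checks. Yours does stain the upper band. That band reacts with antibodies to both subunits and is absent without Env, so the extra work is unnecessary.

1. Choose an anti-gp120 scan with no saturated pixels.

2. Measure each band and subtract its local background.

3. Calculate the cleaved fraction as lower/(lower + upper). Leave the gp41 channel out of the arithmetic, because free gp41 and precursor may transfer and stain very differently.

4. Repeat this for any independent preparations you have, and show the spread.

Report a mixture of cleaved and uncleaved Env. Call the fraction approximate, since transfer, antibody binding and gp120 shedding influence it, and attribute it to pelleted material, since vesicles sediment along with your particles.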